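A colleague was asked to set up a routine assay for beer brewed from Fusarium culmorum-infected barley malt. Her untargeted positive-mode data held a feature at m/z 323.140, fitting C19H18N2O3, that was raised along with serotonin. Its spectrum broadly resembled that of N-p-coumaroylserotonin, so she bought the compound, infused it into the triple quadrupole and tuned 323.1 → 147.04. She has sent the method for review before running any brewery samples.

The method needs retuning, because it could miss the marker altogether. In such beer, this feature gives cinnamoyl at m/z 131.050, whereas coumaroylserotonin gives coumaroyl at 147.044. The missing oxygen sits on the amine half, so the precursor mass is identical. Neither raised serotonin nor general spectral resemblance can locate that oxygen.

She should reopen the beer spectrum and subtract its acyl ion from the precursor. Cinnamoyl leaves 192.090, one oxygen more than serotonin. She should then optimize 323.1 → 131.05 on infected-beer extract, try 103.05 and 77.04 as qualifiers, and retain the 147.04 channel during development.

Her standard is still useful as a spike, since a separate peak with a different acyl ion rules out coumaroylserotonin. The new transitions must also coelute with the untargeted feature and respond more strongly than in uninfected control beer.

The amine remains unconfirmed, so she should report relative responses for a putative oxygenated cinnamoyl-serotonin derivative. Evidence across cultivars and isolates is lacking, which makes the fragment worth checking in each new material.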